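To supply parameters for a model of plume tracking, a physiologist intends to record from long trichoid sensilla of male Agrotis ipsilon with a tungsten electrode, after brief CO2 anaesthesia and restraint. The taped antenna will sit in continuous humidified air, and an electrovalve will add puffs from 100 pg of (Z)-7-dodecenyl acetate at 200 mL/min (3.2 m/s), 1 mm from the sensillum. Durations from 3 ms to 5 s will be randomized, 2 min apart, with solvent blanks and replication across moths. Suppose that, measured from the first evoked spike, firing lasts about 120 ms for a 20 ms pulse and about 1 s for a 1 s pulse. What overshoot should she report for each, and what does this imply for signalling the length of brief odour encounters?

Overshoot here is the duration of firing minus the duration of the stimulus. Timing the response from its first spike removes the onset latency, so the subtraction measures how much longer the spike train is than the pulse that caused it.

Before assigning that extra time to the sensillum, it is worth considering whether the odour itself lingers. At 3.2 m/s, air crosses the 1 mm gap in roughly 0.3 ms, and the continuous stream then clears the antenna. Pheromone desorbing from the outlet could leave a tail, but a longer pulse should load those surfaces at least as much, and firing to the 1 s pulse shows no appreciable extension. Delivery is therefore an unlikely explanation for a sixfold stretch. Randomized durations and 2 min recovery intervals also keep carryover from favouring either pulse.

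For the short pulse, 120 ms minus 20 ms gives 100 ms. For the long pulse, 1 s minus 1 s gives approximately zero. The model should therefore not add a fixed delay to the end of every response, and the intermediate durations will locate the transition between these behaviours.

She should report an overshoot of about 100 ms for the 20 ms pulse and about zero for the 1 s pulse. Firing duration tracks long encounters well but greatly exaggerates brief ones, so it signals that a brief whiff occurred without faithfully reporting its length.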